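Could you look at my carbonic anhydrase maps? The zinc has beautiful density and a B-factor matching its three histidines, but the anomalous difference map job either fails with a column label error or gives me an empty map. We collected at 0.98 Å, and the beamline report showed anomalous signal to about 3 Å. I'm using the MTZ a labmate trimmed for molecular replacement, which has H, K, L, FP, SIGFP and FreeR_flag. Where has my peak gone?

Your peak was lost when the MTZ was trimmed. FP and SIGFP hold the average of each Friedel pair, so the differences the map needs are gone. Nothing you describe suggests a problem with the zinc, which has a healthy f'' of about 2.5 electrons at 0.98 Å.

Go back to the beamline processing output and find an MTZ with I(+) and I(-), F(+) and F(-), or DANO, plus their sigmas. You can check the columns with mtzdump. If there is none, remerge the unmerged data in AIMLESS with anomalous on, or rerun CORRECT in XDS with FRIEDEL'S_LAW=FALSE.

Make sure the new file has the same space group and indexing as your current one, using POINTLESS with the trimmed MTZ as reference. Copy your existing FreeR_flag column across too, so that the test set stays independent.

Then give phenix.refine or phenix.maps your model and explicitly select the anomalous columns. Open the ANOM and PANOM coefficients in Coot as a difference map and contour at 4 sigma, cutting the resolution to about 3 Å if it is noisy. You should see a clear peak on the zinc, probably above 10 sigma. If you use CCP4 FFT instead, assign the differences as DANO so that it applies the necessary 90 degree phase shift.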